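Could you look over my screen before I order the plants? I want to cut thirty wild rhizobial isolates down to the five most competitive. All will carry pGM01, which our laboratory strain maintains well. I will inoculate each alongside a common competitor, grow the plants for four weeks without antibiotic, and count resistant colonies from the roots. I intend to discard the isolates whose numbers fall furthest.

Add a retention test before you discard anything. Most isolates show no sign of losing pGM01, but some lose it from a fifth to a half of their cells within 20 unselected generations, even though a reference strain keeps it. Your plates would miss those cells, and you could throw away a good competitor.

Grow every tagged isolate separately in antibiotic-free broth through two successive 1:1,000 dilutions, letting it regrow fully each time. That gives about 20 generations. Spread on plain medium, then patch about 100 colonies onto antibiotic. The fraction that grows is the retention.

Include plants inoculated with each isolate alone. Whenever an isolate declines in the screen, recover it from those roots without antibiotic and patch it in the same way.

Where retention stays near 100%, believe the decline, since strains that keep the plasmid can also do badly. For the others, your counts are only lower limits. Try identifying their colonies on nonselective plates by strain-specific PCR, and choose your five once those isolates have been recounted.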